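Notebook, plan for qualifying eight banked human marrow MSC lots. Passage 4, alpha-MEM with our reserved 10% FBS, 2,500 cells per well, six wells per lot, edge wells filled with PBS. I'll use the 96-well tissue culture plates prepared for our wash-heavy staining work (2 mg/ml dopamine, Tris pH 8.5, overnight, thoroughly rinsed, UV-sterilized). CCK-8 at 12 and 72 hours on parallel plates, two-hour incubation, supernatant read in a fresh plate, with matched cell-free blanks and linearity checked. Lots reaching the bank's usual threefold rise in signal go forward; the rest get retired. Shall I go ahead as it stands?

Since a miss means retiring a lot, I need my threefold rise to mean what the bank's does. Seeding 2,500 cells gives about 7,800 per square centimeter, so tripling brings them toward confluence but is achievable over sixty hours. Passage 4 is reasonable, the serum is common to all lots, and the PBS border deals with evaporation. I see no reason to alter those.

The plates are less ordinary than their label suggests. Dopamine left overnight at pH 8.5 deposits polydopamine, which is dark and redox-active and can reduce a tetrazolium reagent without cells. Transferring the supernatant removes the film's own absorbance, while matched blanks should account for most of the chemical reduction. With linearity checked as well, I am reasonably comfortable about the readout. Leftover dopamine could be toxic, but thorough rinsing makes that a minor concern.

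What rinsing leaves behind is the surface the cells will live on for three days. I put it there to hold cells through washes, and it also changes which serum proteins adsorb, how the cells spread and their local oxidative environment. Those things influence MSC proliferation and metabolic activity, and no cell-free blank can correct for them. Better early attachment and spreading could raise the 12-hour signal and bring crowding forward, shrinking the ratio. Alternatively, the coating could support growth in tired lots and lift them over the line. I cannot confidently predict the direction, or assume that all donors will respond alike.

For ranking lots on this surface, that might be tolerable. Here I am applying a fixed cutoff, and nothing in my plan shows that it was established on polydopamine. A modest shift could discard a good lot or advance a poor one.

I will switch to ordinary uncoated tissue culture plates, matching the bank's routine format, and keep everything else. Misclassification on the coated ones is only a risk, but I am quite sure it is not worth taking to save a few plates.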